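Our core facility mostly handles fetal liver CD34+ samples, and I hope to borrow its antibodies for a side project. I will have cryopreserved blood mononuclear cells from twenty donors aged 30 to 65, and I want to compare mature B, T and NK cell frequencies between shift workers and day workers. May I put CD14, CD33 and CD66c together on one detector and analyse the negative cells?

Yes, that arrangement suits your samples. It would be a poor choice for the facility's second-trimester fetal liver work, because CD33 and CD66c are widespread on those CD34+ cells and a dump would take many of them, potentially with stem cells included. You are identifying mature populations in adult blood, which the usual lineage panel separates clearly.

Titrate the borrowed antibodies, block Fc receptors, and include a viability dye, since the cells will be thawed. Use a fluorescence-minus-one tube to help place the dump threshold. From live singlets in the lymphocyte scatter region, keep the dump-negative events. Then count CD3+ T cells, CD19+ B cells and CD3−CD56+ NK cells, using the same denominator for both groups of workers.

Expect monocytes to supply most of the dump signal. CD66c will contribute little, because mononuclear preparations largely lack granulocytes, the main blood cells that express it. Go ahead with all three antibodies on the one detector.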